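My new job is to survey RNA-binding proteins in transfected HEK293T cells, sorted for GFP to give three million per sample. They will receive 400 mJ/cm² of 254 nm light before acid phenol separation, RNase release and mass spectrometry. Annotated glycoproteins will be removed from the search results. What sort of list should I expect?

The familiar worry is that glycoproteins reach the interphase without RNA, but our filter deals with those. What holds my attention is that a small input must pass through a step that most binders survive only if chemically linked to RNA. If links are rare, most true partners wash away, and only plentiful ones remain measurable.

UV probably links just a minor fraction of the protein sitting on RNA. I therefore expect a short list of abundant binders, which would understate what these cells contain.

For discovery at this scale I should use mild formaldehyde, which yields much more protein while keeping recovery RNase-dependent. I'll fix the sorted cells with 0.1% in PBS for 10 minutes at room temperature and quench for 5 minutes in 125 mM glycine. A pilot blot against UV, uncrosslinked and no-RNase samples should show more hnRNP C, released by RNase, and no histone H3 or actin. I'll save UV for confirming that selected hits contact RNA directly.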